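In bacterial RNA-seq, a gene's fold change partly reflects how much its expression varies across conditions in general, called its transcriptional plasticity (TP). Among significant genes, more plastic ones show larger changes in Mycobacterium tuberculosis, Escherichia coli, Bacillus subtilis and Pseudomonas aeruginosa.

In M. tuberculosis, ranking significant genes by fold change therefore tilts enrichment toward habitually variable pathways, and regressing out TP shifts hits toward tightly constrained ones. Of the hits from either ranking, expect on average about a quarter only with adjustment, nearly a fifth only without it, and the rest in both. Pathway effects aren't established for other species, all-gene rankings, or Wald or shrunken rankings, so check there too.

Whether the adjusted ranking is more accurate is not established. Large changes in plastic genes may often be nonspecific, but they could instead be important responses that adjustment discounts.

Estimate TP from a diverse same-species compendium. Several hundred samples work, and the minimum is unknown. The following settings are workable.

1. Drop genes shorter than 150 bp or never expressed. Normalize by trimmed mean of M-values and calculate reads per kilobase per million (RPKM).
2. Drop genes unexpressed in over 1% of samples or in the lowest 1% for Shannon diversity of RPKM across samples. Drop samples with over 5% of genes unexpressed.
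3. Using log2(RPKM + 1), fit the genes' standard deviations against their means by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted value.

In your own contrast, keep genes with adjusted P < 0.05 and calculate the Spearman correlation between TP and absolute log2 fold change (LFC). If it is positive, continue.

1. Separately for upregulated and downregulated genes, fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1).
2. With residual e and that direction's mean fitted value m, score each gene as sign(LFC) × (10^e + 10^m). State your formula, because the conventional back-transformation, 10^(e+m), gives the same order but different enrichment weights.
3. Check that the correlation is now near zero, which confirms only the computation. If a trend remains, try changing the span first.
4. Run preranked gene set enrichment on both the scores and the same genes' unadjusted LFC. Label pathways as gained, lost or consistent at adjusted P < 0.1.

Keep the usual ranking alone if you lack a diverse compendium, have too few significant genes for a stable fit, find no TP trend, or care about absolute change. Otherwise, report both rankings. Treat gained pathways as hypotheses to confirm independently, and do not treat lost ones as disproved.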